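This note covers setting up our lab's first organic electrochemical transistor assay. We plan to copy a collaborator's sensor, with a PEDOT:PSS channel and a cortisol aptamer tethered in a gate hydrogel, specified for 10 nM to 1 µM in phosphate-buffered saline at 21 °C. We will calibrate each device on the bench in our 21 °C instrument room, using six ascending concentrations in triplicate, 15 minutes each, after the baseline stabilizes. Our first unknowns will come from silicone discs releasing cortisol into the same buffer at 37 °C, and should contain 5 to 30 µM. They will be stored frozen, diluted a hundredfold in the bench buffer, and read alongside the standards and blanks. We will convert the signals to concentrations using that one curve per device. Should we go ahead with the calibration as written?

Will my unknowns land where the sensor works? Dividing 5 to 30 µM by 100 gives 50 to 300 nM. The bottom is 50/10 = 5 times the lower limit, and the top has 1,000/300, or about threefold, headroom. A moderate error in predicted release would still leave me in range, and a larger one would change the dilution rather than the calibration.

Does release at 37 °C invalidate a curve made at 21 °C? Aptamer binding and transistor response both depend on temperature, but the sensor never meets a warm sample. The samples are frozen and then diluted into bench buffer, and cortisol retains no memory of its release temperature.

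Could the sample matrix shift the signal? The device responds to ions, but the release medium is the same buffer, and 99 parts in 100 of what I measure are fresh. Even assuming evaporation doubled the salt, the final level would be (99 + 2)/100 = 1.01 times normal. Anything leached from the silicone is also diluted a hundredfold.

Might I lose cortisol in storage? The strongest sample contains 30 µmol/L × 362 g/mol, or about 11 mg/L, against a water solubility of a few hundred mg/L. Cortisol tolerates freezing and should be fully dissolved once thawed and mixed.

Could drift or carryover pass for a concentration response? An ascending series takes 6 × 15 = 90 minutes, or 3 × 90 = 270 minutes with sequential replicates, so drift is conceivable. However, I start from a stable baseline, ascending order minimizes carryover, and the standards and blanks read alongside the unknowns would reveal a shifted response or incomplete recovery. Separate curves already handle differences between devices.

So should I go ahead? Yes, I would calibrate as written. I am fairly confident that it will give usable curves with the diluted unknowns inside their range.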